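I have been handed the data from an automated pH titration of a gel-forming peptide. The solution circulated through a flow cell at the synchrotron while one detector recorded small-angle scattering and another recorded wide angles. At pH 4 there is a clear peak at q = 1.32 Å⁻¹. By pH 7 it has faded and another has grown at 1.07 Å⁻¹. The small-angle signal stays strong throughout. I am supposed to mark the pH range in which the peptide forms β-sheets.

Using d = 2π/q, I get 4.76 Å giving way to 5.9 Å. I could draw the boundary where the strand peak fades, but that may only mark a change in packing. Reflections depend on the whole lattice, so obliquely packed strands could stay 4.8 Å apart and give no peak there. The new spacing might be the distance between stacked sheets, even though I usually expect 8–12 Å.

What I need most is amide I infrared at both ends of the titration. I will remove trifluoroacetate, work in D₂O, and match concentration, acidity, counterion and age to the flow-cell sample. A strong, narrow band near 1620 cm⁻¹ at neutrality would support surviving sheets. I will also request cryo-electron microscopy, since strong small-angle scattering suggests that assemblies remain.

If I find both the band and fibrils, I will label that region "differently packed β-sheets." Stacking stays tentative, because it rests on analogy and needs aligned-sample diffraction. If the band is missing, I will consider other conformations. Meanwhile, my label is "changed packing, β-sheets not excluded."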